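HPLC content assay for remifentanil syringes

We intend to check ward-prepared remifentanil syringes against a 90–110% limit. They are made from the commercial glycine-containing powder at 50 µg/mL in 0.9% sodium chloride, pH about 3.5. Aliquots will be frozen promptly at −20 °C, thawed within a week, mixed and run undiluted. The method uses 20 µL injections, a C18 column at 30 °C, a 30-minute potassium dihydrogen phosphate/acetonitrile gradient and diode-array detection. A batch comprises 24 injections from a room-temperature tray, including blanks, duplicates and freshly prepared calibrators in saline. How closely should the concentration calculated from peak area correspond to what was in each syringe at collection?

Twenty-four 30-minute runs take 12 hours, or roughly 16 with re-equilibration, so hydrolysis of remifentanil's labile methyl ester on the tray deserves consideration. A 5% loss over that period would require a half-life of about seven to nine days. Hydrolysis is much faster than that at neutral or alkaline pH, but at pH 3.5 the drug is near its stability optimum, and losses should be roughly 1% or less. Running samples undiluted preserves that acidity. A week frozen should add little, and mixing removes concentration gradients left by freezing.

Calibrators in saline may be less acidic if made from pure reference material, and their decay would bias results upwards. However, fresh, mildly acidic solutions should change little, especially when injected early, and a closing standard would reveal drift.

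Each injection contains 1 µg of drug, enough for low-wavelength UV detection and well below column capacity. Salt and glycine elute near the solvent front, away from remifentanil.

The calculated concentration should therefore match that at collection within ordinary analytical error, roughly 2–3%, with calibrators expressed as remifentanil base like the label. The method suits the 45–55 µg/mL limits, with only borderline results needing allowance for that uncertainty.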